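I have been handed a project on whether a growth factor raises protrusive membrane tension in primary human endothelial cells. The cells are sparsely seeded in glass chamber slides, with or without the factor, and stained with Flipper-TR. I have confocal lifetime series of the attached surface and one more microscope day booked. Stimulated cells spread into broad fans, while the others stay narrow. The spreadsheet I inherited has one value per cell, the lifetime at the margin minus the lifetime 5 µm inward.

What would this spreadsheet say about a cell whose actin did nothing? It would still report a tense margin. Membrane bound to glass reads about 0.25 ns shorter than unbound membrane, and the slice picks up unbound membrane where the surface lifts away. I should therefore expect a 1–2 µm rim on every cell. The reference is poor too, because a real protrusion's gradient runs for about 10 µm, so 5 µm is only partway down. I need whole profiles.

I can recover those from the series I have. I will track the outline and call sectors advancing above +0.2 µm/min, retracting below −0.2 µm/min, and otherwise quiet. Then I will bin by distance inward, reaching 10 µm or further wherever there is room. Until I have a proper baseline, my slope fits will start 2 µm in.

The microscope day should go mainly to that baseline. I will freeze actin dynamics in both conditions with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Wherever those profiles flatten is the end of the rim. Then I can take Δτ(d) = τ_untreated(d) − τ_arrested(d) within each condition.

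The fans worry me, since different shapes could give different rims. The subtraction has been shown to work on micropatterns, so I will use them if available and otherwise pair similar outlines.

I also want a plane about 3 µm up, with the upper plasma membrane segmented, to learn the offset in these cells. It should outlast arrest, as should the rim. One well gets 85 µM CK-666, which ought to reduce lifetime and flatten the gradient if branched actin is responsible.

My answer will rest on slopes and absolute lifetimes beyond the rim, class by class. A steeper, roughly linear decline behind stimulated protrusions would support the idea. I will keep the results in nanoseconds, since lipids matter too and I have no calibration.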